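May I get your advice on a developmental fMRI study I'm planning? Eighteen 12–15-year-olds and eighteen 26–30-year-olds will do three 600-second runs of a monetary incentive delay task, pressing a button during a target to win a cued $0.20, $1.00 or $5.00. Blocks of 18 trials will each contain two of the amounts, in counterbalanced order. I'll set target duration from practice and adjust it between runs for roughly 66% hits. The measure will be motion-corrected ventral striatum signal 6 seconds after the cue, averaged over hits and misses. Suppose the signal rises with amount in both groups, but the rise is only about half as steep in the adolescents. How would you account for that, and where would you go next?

The BOLD response peaks roughly five to six seconds after an event, so your measure mainly reflects anticipation triggered by the cue, with little contribution yet from the later feedback. Its slope across amounts shows how strongly the ventral striatum distinguishes the stakes.

I did wonder whether performance could produce the age difference. But each person's target duration is tuned towards 66% hits, so slower responders get longer windows and both groups should expect similar success. You also average hits and misses and compare amounts within each person. Small leftover differences in speed or accuracy are unlikely to halve that slope.

So I would read it as weaker scaling of anticipatory striatal activity with reward size in the adolescents, supported by a direct test of the age-by-amount interaction. They might respond more to small rewards, less to large ones, or more to an amount's rank within its block than to its dollar value.

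Your blocks let you pursue that next. The $1.00 cue is the better option when paired with $0.20 and the worse when paired with $5.00, so comparing those trials isolates relative value. Comparing $1.00 with $5.00 when each is the better option, and $0.20 with $1.00 when each is the worse, tests absolute value. After that, I would collect ratings of how much each amount matters to participants and follow a larger sample through the intervening ages.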